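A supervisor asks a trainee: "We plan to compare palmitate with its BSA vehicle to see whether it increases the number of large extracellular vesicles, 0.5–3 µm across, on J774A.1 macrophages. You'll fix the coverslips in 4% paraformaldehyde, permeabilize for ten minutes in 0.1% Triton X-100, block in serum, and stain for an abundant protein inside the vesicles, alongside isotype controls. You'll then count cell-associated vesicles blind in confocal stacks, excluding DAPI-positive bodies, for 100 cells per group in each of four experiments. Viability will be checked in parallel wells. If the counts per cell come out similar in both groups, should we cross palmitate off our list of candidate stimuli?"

Similar counts would argue against palmitate only if the vesicles on the living cells were still there when I imaged them. Blind counting limits my bias, isotype controls address nonspecific staining, and DAPI exclusion together with viability helps keep dying-cell debris from misleading me. Four experiments of 100 cells per group should reveal a large, consistent increase.

I am less comfortable with the preparation. Paraformaldehyde followed by Triton works for cells because their dense cytoskeleton and cytoplasm become a crosslinked scaffold that stays on the glass when the lipids are extracted. The fixative does little to stabilize the membrane itself. A micron-sized vesicle may be mostly a membrane around fluid, with little cytoskeleton and only a thin attachment to the cell. Ten minutes in Triton could collapse it, empty it or release it into the wash.

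Does an abundant marker protect me? It would make surviving vesicles bright, and some protein-rich ones may fix well, but being easy to stain does not mean that the contents form an anchored network. I don't know what fraction would survive. If I lost the same fraction in both groups, a fold increase could still show. But if palmitate induces a fragile population, I could lose nearly all of it and count the same resistant background in both groups. That would reproduce nicely across all four experiments, and none of my controls would expose it, because none looks at vesicles before detergent.

I would therefore make the comparison on live cells with a membrane dye, keeping the blinding and using a permeant DNA stain to exclude nuclear fragments. I would then follow some of those same fields through fixation and Triton to see whether the counted vesicles persist.

So no, I would not cross palmitate off on similar counts from this protocol. There is a real risk that permeabilization would erase the very increase I am looking for, and the decision should rest on the detergent-free counts.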